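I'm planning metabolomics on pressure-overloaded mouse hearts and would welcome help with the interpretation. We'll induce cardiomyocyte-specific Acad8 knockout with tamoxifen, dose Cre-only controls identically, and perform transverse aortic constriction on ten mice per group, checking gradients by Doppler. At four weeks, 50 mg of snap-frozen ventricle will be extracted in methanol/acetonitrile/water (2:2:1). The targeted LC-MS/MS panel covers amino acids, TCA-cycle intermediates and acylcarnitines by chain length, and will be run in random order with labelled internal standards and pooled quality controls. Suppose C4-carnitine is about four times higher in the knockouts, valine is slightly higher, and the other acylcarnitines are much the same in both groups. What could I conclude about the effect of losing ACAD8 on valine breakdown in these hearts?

If your interpretation turned out wrong despite clean controls, I would look first at the identity of the C4 peak. A panel reporting by chain length combines isobutyrylcarnitine from valine with n-butyrylcarnitine from fatty acid oxidation. Neither internal standards nor pooled quality controls would reveal which had risen.

For that to mislead you, though, butyrylcarnitine would have to rise at least fourfold, or about sevenfold if it made up half the baseline signal. It would have to do so only in knockouts, although both groups receive tamoxifen and constriction. A general disturbance of fatty acid oxidation should also move C6 and longer species, and a selective rise would require something like a separate short-chain dehydrogenase defect. You have instead removed the enzyme that consumes isobutyryl-CoA, so isobutyrylcarnitine is much the likelier source. Any unchanged butyrylcarnitine would simply make fourfold an understatement of its rise.

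The other possible mistake is reading pool size as flux. Other dehydrogenases may handle some isobutyryl-CoA, so the accumulation cannot tell you how much oxidation remains. The small valine change is unsurprising, since valine exchanges with blood and lies upstream of an irreversible decarboxylation.

You could reasonably conclude that losing ACAD8 impairs valine breakdown at the isobutyryl-CoA dehydrogenase step in these pressure-overloaded hearts, with the backed-up substrate diverted to its carnitine ester. Report the measurement as C4-carnitine, most likely isobutyrylcarnitine. Separating the isomers would confirm that assignment, and labelled valine would be needed only to quantify the loss of flux.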